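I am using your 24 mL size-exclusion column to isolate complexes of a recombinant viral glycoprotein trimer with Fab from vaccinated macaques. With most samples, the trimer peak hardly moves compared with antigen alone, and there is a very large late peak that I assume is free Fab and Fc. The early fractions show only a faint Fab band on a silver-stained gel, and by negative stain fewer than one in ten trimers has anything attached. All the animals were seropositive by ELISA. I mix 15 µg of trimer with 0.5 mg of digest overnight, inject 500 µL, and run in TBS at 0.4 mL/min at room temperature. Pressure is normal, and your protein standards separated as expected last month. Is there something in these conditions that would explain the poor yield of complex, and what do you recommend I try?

Your running conditions look reasonable, and the likeliest problem is too little antigen-specific Fab. It is often a tiny fraction of the total, and about a third of your 0.5 mg digest is Fc. ELISA can also be strongly positive with antibodies that bind well as bivalent IgG but fall off as Fab. The large late peak is expected, and one bound Fab barely shifts a trimer on this column, so judge success by EM.

I would first try 1 to 2 mg of Fc-depleted Fab with the same 15 µg of trimer, using your highest-titer animal. Remove Fc and undigested IgG with protein A, concentrate the Fab, and incubate overnight in about 100 µL. Inject that small volume, since a 500 µL load broadens the peak and complexing at that volume reduces binding.

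The next possibility is dissociation during the run, which takes roughly half an hour to reach the complex. Run cold if you can, lowering the flow to stay within the pressure limit, collect 0.25 to 0.5 mL fractions, and stain immediately. A small analytical column of about 3 mL reduces both time and dilution, provided you keep the injection to 50 µL or less.

To separate these causes, run a known monoclonal Fab at three to six times molar excess over binding sites. If it fails, suspect the trimer. If it works, compare your IgG and Fab by ELISA with an anti-light-chain secondary, or by BLI. Weak Fab binding with rapid dissociation points to affinity, while weak but stable binding points to abundance. Check a nonreducing gel for intact Fab near 50 kDa, and shorten the digestion if it is degraded. Also confirm that the sera bind properly folded trimer, since direct coating can expose otherwise hidden epitopes.

If occupancy stays low, try light glutaraldehyde crosslinking before SEC, or use a peak post-boost bleed. Even 5 to 10% occupancy can yield epitope assignments with more particles and focused classification.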